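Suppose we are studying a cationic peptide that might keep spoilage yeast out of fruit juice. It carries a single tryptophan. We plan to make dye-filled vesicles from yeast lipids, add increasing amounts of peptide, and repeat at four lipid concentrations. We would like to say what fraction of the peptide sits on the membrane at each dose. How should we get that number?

A leakage curve arises when peptide binds, the membrane becomes permeable, and dye escapes. We see only the last event. You can choose one leakage level and fit total peptide P against lipid L as P = x(L + W/K), where W is water, 55.3 M. But the bound ratio x and partition coefficient K are apparent quantities.

For a different peptide, L18W-PGLa on POPE:POPG, this K runs up to some eight times the value from tryptophan emission. Perhaps leakage folds in insertion, translocation and defect formation. Perhaps emission misses surface-bound molecules whose tryptophan still faces water. Unequal concentration ranges might play a part too. So the gap cannot pick a winner, and whether our yeast membranes show one is something to find out.

Begin with emission, provided it shifts on binding. Let dye-free mixtures stand for an hour, stir while exciting at 280 nm, and subtract the signal of vesicles alone. Describe a known concentration of peptide in buffer with a log-normal band, which peaks around 355 nm. Now describe each mixture with two bands. Lock the position and width of the free one, and let its height float along with everything about the bound one, which should lie around 330 nm.

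Divide the free band's height by the standard's height and multiply by the standard's concentration. That is free peptide, F. Our bound fraction is (P − F)/P, x is (P − F)/L, and K, again apparent, is xW/F.

Here is the part to remember. Before running dozens of samples, take two or three compositions used in both assays, spin or filter out the vesicles, and measure the peptide left behind. Keep buffer, temperature and timing alike, and process a sample without lipid to reveal losses.

Then cover all your undiluted incubation concentrations, because a coefficient need not stay put. That of L18W-PGLa moves up and down with peptide and with lipid. For our juice peptide, quote the spectral fractions unless separation contradicts them, in which case go with separation.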